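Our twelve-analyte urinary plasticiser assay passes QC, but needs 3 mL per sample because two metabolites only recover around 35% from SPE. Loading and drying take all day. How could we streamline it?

I'd fix the two poor recoveries first. Raising them from 35% to 85% gives the same signal from about 1.2 mL, which also shortens loading.

Spike urine before and after extraction, compare with a solvent standard, and analyse the load, wash and a second elution with ammoniated methanol. Use absolute areas, because internal standard ratios hide losses.

- Loss in the load or wash is likeliest if these are small, polar acids. Acidify to pH 2 to 3 after deconjugation, use a 60 mg polymeric sorbent and keep wash methanol at 5% or less. If they still escape, try mixed-mode anion exchange.
- Analyte in the second elution calls for stronger solvent, or two portions with a minute's soak each. Some acids and phenols recover poorly from Oasis HLB with an acidic wash and ethyl acetate elution, possibly because they stay bound. If that is your method, try methanol or another sorbent such as Bond Elut Plexa. Recheck all twelve, since changing sorbent can lose polar neutrals.
- A low post-extraction spike means suppression, so improve the wash or chromatography.

Once you reach about 1 mL, move to 96-well plates with positive pressure, centrifuging first to prevent clogging. Eluting with methanol or acetonitrile cuts sorbent drying to a few minutes, and two 0.5 mL portions evaporate reasonably quickly under nitrogen at 40 °C.

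If you use LC-MS/MS and have a steady workload, online SPE is the better investment, typically needing 100 µL and no evaporation.

Before switching, check blanks from all new plasticware, confirm your quantification limits and compare about 20 real samples by both methods.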